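Protein interaction predictors are meant to find new binding partners, and are judged by how many of their top guesses prove correct. Self-pairs bind far more often than other pairs, so a model that favours them scores well while discovering few partners. Evaluating the two kinds separately exposes this.

Whenever a score has two sources, ranking by it promotes cases that are rich in the irrelevant one.

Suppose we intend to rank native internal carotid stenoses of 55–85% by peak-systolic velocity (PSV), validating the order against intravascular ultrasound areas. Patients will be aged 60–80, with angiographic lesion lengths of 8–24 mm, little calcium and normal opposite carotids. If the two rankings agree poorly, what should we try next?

Look for a second source of velocity. PSV corresponds to the predictor's score, tightness to real partner finding, and length to the share of self-pairs. Resistance arguments suggest that length should slow the jet, yet from about 7 mm longer lesions can run faster at a given area. The reason is unknown, but the result is that they rank too high.

Length cannot be set aside as self-pairs can, so model it. Record the entire narrowing, L, in diastole and in its longest view, and fit PSV against L/A, where A is minimal area. A starting relation, in mm, mm² and m/s, is A = 0.31 × L/(PSV − 2.02), usable only comfortably above 2.02 m/s. An 18 mm lesion at 2.95 m/s gives roughly 6 mm², while an 8 mm lesion at 2.64 m/s gives roughly 4 mm², reversing their order.

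Findings differ between laboratories, so check on held-out patients that your fit beats velocity alone and that its errors no longer trend with length.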